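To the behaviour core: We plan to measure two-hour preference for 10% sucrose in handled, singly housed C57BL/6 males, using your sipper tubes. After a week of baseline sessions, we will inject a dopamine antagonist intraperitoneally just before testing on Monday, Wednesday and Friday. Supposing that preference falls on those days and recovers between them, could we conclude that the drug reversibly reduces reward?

Not from those percentages. They measure one thing against a reference that might follow the dosing schedule itself, and a drifting reference can create or conceal an effect. Bat ecologists who take pre-flight skin temperature as normal overlook torpor when the bats are still cold at departure.

Your reference is sucrose plus water. Unfamiliar injections, saline included, can raise water intake while leaving sucrose nearly unchanged. On an alternate-day schedule, water rises with each injection and settles in between, producing your predicted pattern without any drug action.

Please give vehicle before sessions on consecutive days, allowing about two weeks of preparation. The response fades with daily injections, although whether spacing or accumulated experience matters more is unclear. Start the antagonist when water on injected days matches the uninjected range, since normal rest days prove nothing. Keep a concurrent vehicle group and send us both volumes. Lower preference with unchanged sucrose intake would not establish reduced reward.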